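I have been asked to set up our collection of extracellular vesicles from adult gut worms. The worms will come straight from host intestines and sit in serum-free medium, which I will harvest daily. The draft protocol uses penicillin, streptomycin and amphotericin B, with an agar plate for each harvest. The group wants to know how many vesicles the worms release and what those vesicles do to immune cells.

First I must add ciprofloxacin, from the first wash to the last medium change. Gut worms can carry mycoplasma that survives the drafted drugs, since it has no cell wall and often tolerates streptomycin. It seldom shows on routine agar and makes no endotoxin. It can also pass 0.22 µm filters and co-purify with vesicles, adding particles and stimulating TLR2.

My wash will be 0.9% saline at 37 °C with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. I will do four 15-minute washes and three one-hour washes, each in fresh solution. The culture medium gets all four drugs at half strength.

Every day's harvest then needs a mycoplasma PCR or luminescence test as well as its plate. I will pool only those that pass both, and stop collecting before the worms decline.

These doses rest on limited experience with Ascaris suum, and their effects on vesicles are unknown. For another species, I should compare mycoplasma status, motility and vesicle activity with and without ciprofloxacin.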